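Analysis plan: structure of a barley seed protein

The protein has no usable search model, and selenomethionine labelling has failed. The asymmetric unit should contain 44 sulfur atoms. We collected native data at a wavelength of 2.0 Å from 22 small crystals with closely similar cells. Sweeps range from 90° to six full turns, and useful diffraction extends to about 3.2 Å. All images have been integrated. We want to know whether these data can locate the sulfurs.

A quick AIMLESS merge could wrongly suggest that these crystals have no anomalous signal. Bijvoet differences are only about 1%, so leftover scaling errors can hide them however many observations are averaged.

We will therefore give all 22 consistently indexed, unmerged data sets to phenix.scale_and_merge, keeping Friedel mates separate. It scales locally in reciprocal space and weights data sets to preserve anomalous differences. We will set minimum_datafile_fraction below our smallest-to-largest ratio of observation counts, because the default of 0.30 would exclude short sweeps. No crystal will be dropped merely for having an anomalous correlation near zero.

SHELXC will receive the Phenix intensities. We will cut the data where d″/σ, the mean |ΔF|/σ(ΔF), falls to about 1.3–1.4, and run up to 10,000 SHELXD trials. A solution must stand apart on the plot of CCall against CCweak and be confirmed by density modification.

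Only if this merge remains weak will we add long, low-dose sweeps. Support for this approach comes from one protein, so we will also compare alternative merges of our data.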